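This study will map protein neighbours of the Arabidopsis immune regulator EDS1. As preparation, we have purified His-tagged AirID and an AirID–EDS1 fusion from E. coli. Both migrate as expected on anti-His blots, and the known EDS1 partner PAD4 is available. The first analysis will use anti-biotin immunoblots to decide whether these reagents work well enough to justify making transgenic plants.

The primary readout will be biotin on a separate target protein. Signal at the position of free AirID will not enter the decision, because this enzyme, unlike BioID and TurboID, can be active without detectably labelling itself. That expectation rests on limited evidence, so we will record any trace signal. The fusion may acquire biotin, but this will not count as partner labelling.

Catalysis will be scored using unbiotinylated AviTag protein of a distinct size, supplied with biotin and ATP. Passing requires a substrate band clearly above the no-enzyme control. Since wild-type BirA also meets this criterion, proximity labelling will be assessed separately.

We will preincubate the fusion with PAD4 for one hour at 26 °C in ATP-containing buffer, then label with 500 nM biotin, initially for three hours. Plant work will proceed if PAD4 is clearly labelled while free-AirID and non-interactor controls remain near background.

If only the AviTag test passes, we will examine binding, fusion orientation and accessible lysines. If both fail, we will check the enzyme, biotin and ATP.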